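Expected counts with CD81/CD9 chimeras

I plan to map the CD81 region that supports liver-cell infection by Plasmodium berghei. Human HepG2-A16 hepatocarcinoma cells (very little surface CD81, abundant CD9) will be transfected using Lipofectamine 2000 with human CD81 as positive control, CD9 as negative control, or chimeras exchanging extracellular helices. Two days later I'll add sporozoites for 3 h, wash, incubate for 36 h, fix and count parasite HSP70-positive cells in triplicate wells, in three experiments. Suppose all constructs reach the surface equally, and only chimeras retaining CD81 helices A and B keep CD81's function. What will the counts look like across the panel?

Your comparison assumes that CD9-transfected cells lack an entry route that CD81 supplies. However, Plasmodium berghei already infects HepG2 cells efficiently without CD81, using SR-BI. That route operates in every well, including in untransfected cells. You cannot simply subtract it as background, because the routes are alternatives: a sporozoite entering through CD81 might well have entered anyway. Mapping would require receptor availability to limit infection strongly, which is unlikely here.

You might also worry that a rodent parasite in one human cancer line would make chimera function artefactual. The species mismatch itself is a minor concern, since these cells support liver-stage development and human CD81 can support rodent parasite entry.

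Expect substantial, broadly similar counts with CD81, CD9 and every chimera, whether or not it retains helices A and B. That flat panel would say nothing about which helices matter. To reveal the difference, use Plasmodium yoelii, which needs CD81 in these cells, or keep P. berghei and silence or block SR-BI. Confirm first that CD81 and CD9 separate clearly. Chimeras retaining A and B should then approach CD81, while the others stay near CD9.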